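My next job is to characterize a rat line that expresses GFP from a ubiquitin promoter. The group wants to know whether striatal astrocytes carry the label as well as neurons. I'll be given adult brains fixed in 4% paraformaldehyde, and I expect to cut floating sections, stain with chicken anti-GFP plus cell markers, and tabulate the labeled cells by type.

The standard approach would be to stain directly and trust the run if the neurons look good. The flaw is that success in one cell type doesn't prove detection in another. In CMV-EGFP mouse forebrain fixed with paraformaldehyde and picric acid, a routine rabbit anti-EGFP stain shows many neurons well and astrocytes poorly, and heating greatly strengthens the astrocytes.

My species, promoter, fixative and antibody all differ, so the same gain is unproven here. Still, this is aldehyde-fixed brain, and heating is the place to start. Ahead of the primaries, I'll give the sections 15 minutes at 80°C in 0.1 M Tris, pH 8.0, plus 50 mM glycine, then co-stain for GFP and GFAP.

Sections from nontransgenic rats will get identical heat, antibodies and microscope settings, giving me the background that a positive cell must exceed. I'll keep a few adjacent reporter sections unheated to check what the treatment changes and whether my markers tolerate it. I won't enter any astrocytes as negative until I have examined heated tissue against that background.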